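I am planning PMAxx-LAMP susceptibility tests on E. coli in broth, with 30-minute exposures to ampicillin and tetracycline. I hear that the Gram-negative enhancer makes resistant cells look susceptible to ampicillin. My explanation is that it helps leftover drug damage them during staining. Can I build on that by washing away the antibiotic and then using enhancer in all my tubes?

The signal reflects how much DNA escapes the dye, which does not always track resistance. The effect you describe is real, but its cause is unsettled. Enhancer may help residual ampicillin do true damage. Alternatively, the two together may let dye into cells that survive, in which case washing might not help. Your plan should not depend on either explanation.

What does work is omitting enhancer after ampicillin. Keep it after tetracycline, where dye alone makes susceptible cells look resistant, possibly because blocking translation leaves their membranes too intact.

1. Prepare your isolates and known resistant and susceptible strains at about 10^7 CFU/mL. Both known strains must go through drug exposure in every run, because live and heat-killed controls miss these failures. Carry those controls as well, plus no-template reactions.
2. Combine cells and drug in equal volumes, ending at 16 µg/mL ampicillin or 8 µg/mL tetracycline. Incubate at 37°C for 30 minutes.
3. Add PMAxx to 25 µM, supplying 1× enhancer to the tetracycline tubes only.
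4. Give them 10 minutes in darkness and 10 minutes under the light on ice, then extract DNA and run DNAzyme-LAMP.
5. Convert absorbances at 655 nm to (sample − blank)/(no-template control − blank). An exposed sample above the no-template mean plus two standard deviations, scaled identically, is presumptively resistant. One at or below it is presumptively susceptible.
6. When a control fails, mark the result indeterminate, repeat it and confirm by broth microdilution.

This behavior holds for resistant 22-4183 and susceptible ATCC 25922, and other isolates could differ. Allow for about one call in eight disagreeing with prior microdilution results, some as false susceptibility, though changed isolates or reference mistakes could account for part of that.

You can explore washing in a side experiment, but build your working assay on enhancer-free staining for ampicillin.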